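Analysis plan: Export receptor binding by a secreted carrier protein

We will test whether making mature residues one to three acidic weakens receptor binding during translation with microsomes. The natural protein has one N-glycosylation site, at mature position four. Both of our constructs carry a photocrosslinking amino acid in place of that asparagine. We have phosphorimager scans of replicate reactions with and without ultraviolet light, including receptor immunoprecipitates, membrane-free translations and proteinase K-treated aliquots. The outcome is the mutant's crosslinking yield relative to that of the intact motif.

We will compare the two constructs directly. Such a comparison can be confounded when acidic residues separate the cleavage site from a nearby intact sequon. The mutant may then be cleaved normally yet go unglycosylated, running 2–3 kDa below a wild type that both binds the receptor and gains its glycan. That outcome is inconsistent across mutants and laboratories, so anyone retaining the acceptor should check with glutamine standards and a glycosidase.

Here the photocrosslinker replaces the only acceptor in both constructs. Neither can carry an N-glycan, and they differ only in the motif, so no additional glycan controls are required.

1. We will identify imported, cleaved cargo by its protease protection and its position below the membrane-free precursor.
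2. We will quantify the receptor adduct and subtract the corresponding signal from the unirradiated sample.
3. We will divide this value by the protected cargo signal to allow for differences in import.
4. We will report the ratio of mutant to intact-motif yield, with its uncertainty across independent reactions.

A reduced yield will support a role for the motif in receptor contact in this glycan-free background.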